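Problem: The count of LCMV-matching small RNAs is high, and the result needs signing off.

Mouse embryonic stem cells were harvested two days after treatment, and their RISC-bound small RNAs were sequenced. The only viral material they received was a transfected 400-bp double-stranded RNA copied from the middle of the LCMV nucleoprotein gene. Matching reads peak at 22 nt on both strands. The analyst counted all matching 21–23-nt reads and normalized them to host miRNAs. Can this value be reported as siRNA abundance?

Diagnosis: The count is appropriate. Counting by size becomes unreliable during LCMV infection, when abundant small RNAs arise from the viral 5′ ends. They carry a non-templated G, appear largely independent of Dicer, and persist through RISC purification. Most are 20 nt long, but longer relatives reach the 21–23-nt window, so infected samples need soft-clipped alignment and a separate tally of those reads.

These cells received only a duplex from the interior of a gene. They contain no viral segment termini and no viral transcription, so that class of fragment has no source here.

Action: Keep the existing analysis. Count each 21–23-nt read matching either strand of the duplex once, multiply the total by 1,000,000, and divide by the number of host miRNA reads. There is no reason to exclude reads that happen to begin with G.

Report the value as duplex-derived siRNAs per million miRNA reads, and attach the length histogram. The 22-nt peak on both strands is the pattern expected when Dicer processes long double-stranded RNA.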